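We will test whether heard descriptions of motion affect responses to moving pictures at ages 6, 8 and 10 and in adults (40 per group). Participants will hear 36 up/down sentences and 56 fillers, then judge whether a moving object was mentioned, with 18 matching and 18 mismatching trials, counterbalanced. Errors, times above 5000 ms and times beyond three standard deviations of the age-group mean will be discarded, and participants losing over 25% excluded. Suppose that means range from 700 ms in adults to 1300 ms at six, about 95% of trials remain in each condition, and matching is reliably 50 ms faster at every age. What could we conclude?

The first question is whether discarding trials could create the advantage. That would require the exclusions to remove different parts of the two response-time distributions. Here about 95% of trials survive in each condition, so each participant loses roughly one of 18 per condition. To manufacture 50 ms, that lost trial would have to be about 850 ms more extreme in one condition than the other, consistently and at every age. This is implausible, especially in adults averaging 700 ms. Common upper cutoffs also tend to trim the slower condition more, which would shrink a true difference. Similar retention gives little sign of a trade between speed and accuracy, and counterbalancing deals with differences between items.

The second question is what an equal effect means when baseline speeds differ. Fifty milliseconds is about 7% of the adult mean but about 4% of the six-year-old mean. General slowing would predict roughly 90 ms at six if the proportional effect were constant. That gap could matter for a claim about development, and the children's estimates will probably be noisier, but it does not threaten the presence of an effect at each age.

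The supported conclusion is that heard descriptions of vertical motion affect responses to moving pictures by age six, and also at eight, ten and in adulthood, with matching trials about 50 ms faster than mismatching ones. This fits the idea that listeners represent the described direction in a way that interacts with judging visual motion. The absolute advantage is similar across ages, although this does not establish an identical underlying strength or mechanism. Without a neutral condition, it should be described as a congruency effect, since matching could help, mismatching could hinder, or both.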